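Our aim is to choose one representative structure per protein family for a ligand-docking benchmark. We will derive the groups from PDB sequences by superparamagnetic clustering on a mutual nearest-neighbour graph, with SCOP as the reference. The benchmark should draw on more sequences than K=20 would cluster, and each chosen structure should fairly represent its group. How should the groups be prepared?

We will cluster successively at K=2, 6, 20, 64 and all neighbours. After each round, leaf clusters will be frozen, and only each leaf's member with the smallest summed distance to the others will advance alongside unassigned sequences. Simply rerunning PDB with all neighbours would contaminate the groups, since most errors added beyond K=20 strike sequences already clustered.

Frozen leaves may be fragments of families, which would give us duplicate picks. We will therefore count the leaves spanned by each SCOP family, merge where necessary, and then select the structures.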